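The Rx-cre driver is meant to delete a chosen gene throughout the mouse retina. Away from the nasal side, however, deletion can be patchy, and spared cells make an essential gene look partly dispensable.

Electroporation is likewise meant to deliver a plasmid to a whole dish of mast cells. Those it misses keep secreting, diluting the introduced gene's effect. Both measurements include cells that the treatment never reached.

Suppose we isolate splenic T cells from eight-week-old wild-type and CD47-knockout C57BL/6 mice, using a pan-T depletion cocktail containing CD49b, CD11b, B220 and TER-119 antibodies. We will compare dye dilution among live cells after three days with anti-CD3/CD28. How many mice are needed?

Any estimate presumes complete depletion, but cells that escape a treatment enter every replicate, so extra mice cannot average them away. Here the spared cells are immature NK cells lacking CD49b, CD11b and B220. Knockout spleens contain more of them, and they divide in these cultures, especially when they lack CD47. Beyond diluting an effect, they could therefore create an apparent T-cell difference.

Base the sample size on a pilot. Stain both genotypes for viability, CD3, CD4, CD8 and NK1.1 before dye labelling, and compare CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets. Plate equal numbers of CD3+ cells. Restain at harvest, and calculate the mice needed from the variation in division among NK1.1-negative CD4+ and CD8+ cells.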